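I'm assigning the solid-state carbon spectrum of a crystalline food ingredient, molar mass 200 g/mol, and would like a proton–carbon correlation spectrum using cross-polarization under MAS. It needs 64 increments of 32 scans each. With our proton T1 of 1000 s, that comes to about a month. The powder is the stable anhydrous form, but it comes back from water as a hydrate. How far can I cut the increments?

Keep them, since halving them costs resolution and still takes a fortnight. Instead, ball-mill the dry powder with anhydrous copper(II) chloride, using 1.1 mg per 100 mg (1.6 mol%), for 30 minutes at 30 Hz. The copper needs no solvent to relax the protons, and T1 can fall to around 1 s with the form preserved. Recycling at 1.3 times T1 would then finish the job in about an hour. This may not transfer to your compound, so verify the form by powder diffraction and measure T1 afterwards.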